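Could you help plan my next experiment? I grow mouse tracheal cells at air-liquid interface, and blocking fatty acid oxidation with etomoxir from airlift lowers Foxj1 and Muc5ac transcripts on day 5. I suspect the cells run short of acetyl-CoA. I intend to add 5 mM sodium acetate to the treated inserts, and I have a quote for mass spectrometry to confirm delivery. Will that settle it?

Hold off on mass spectrometry until you know what acetate does alone. At 5 mM, acetate or citrate can block airway differentiation despite pH adjustment, possibly through feedback on fatty acid oxidation. Your rescue could therefore fail with perfect delivery.

1. Run vehicle (V), etomoxir (I), acetate (S) and both (B) in three independent cultures, matching pH and sodium. Include day 0 RNA.
2. Using mean log expression, calculate the approximate rescue ceiling, (S − I)/(V − I). If it is near zero, the fraction rescued, (B − I)/(V − I), is uninformative.
3. If acetate suppresses markers, seek a harmless lower dose and repeat before measuring metabolites. There may be none.
4. Separately, omit etomoxir and inhibit SLC25A1 or ATP citrate lyase from airlift to restrict cytosolic acetyl-CoA. Score around day 10. Reduced ciliation in healthy cultures would fit your hypothesis.
5. Before accepting a null, confirm depletion through histone acetylation and try knockdown or BMS-303141.

Evidence for supplement suppression is thin, and labs disagree about supply blockade, so check both in your cells.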